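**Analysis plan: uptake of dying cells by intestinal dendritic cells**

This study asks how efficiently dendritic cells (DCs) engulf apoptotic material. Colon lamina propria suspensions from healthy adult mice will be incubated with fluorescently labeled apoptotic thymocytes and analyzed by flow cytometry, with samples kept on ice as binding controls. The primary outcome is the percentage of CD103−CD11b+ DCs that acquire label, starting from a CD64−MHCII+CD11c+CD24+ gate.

Before scoring uptake, we will subdivide this population by CD14 and CD26 jointly. Its CD14+ portion, roughly 30%, includes DCs and strongly phagocytic macrophages that lack CD64. Relying on CD64 would credit macrophage uptake to DCs, while removing all CD14+ cells would omit a DC subset. For each mouse, the outcome will be labeled CD26+ cells divided by all CD26+ cells in the gate, with CD14+ and CD14− DCs also reported separately. CD14+CD26− macrophages will be analyzed apart. Because these assignments are provisional, we will check the morphology of sorted cells.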